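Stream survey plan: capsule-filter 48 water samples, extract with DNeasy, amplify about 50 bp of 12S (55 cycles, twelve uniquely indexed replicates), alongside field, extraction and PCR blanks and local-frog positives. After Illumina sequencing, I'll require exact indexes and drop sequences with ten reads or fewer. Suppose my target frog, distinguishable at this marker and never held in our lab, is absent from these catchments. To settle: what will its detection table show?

For an absent frog to appear in the table, either its DNA has to enter the workflow or another sequence has to be given its name.

Fifty-five cycles will amplify almost any trace of template, so contamination deserves a thought. However, extra cycles cannot supply a template that isn't there. Your lab has never held the species, and your positives are local frogs. The usual reagent contaminants are human and domestic animal DNA, which won't be assigned to your target. Index hopping and tag jumping have the same limitation, since they move existing sequences between samples. They could put local-frog reads into blanks, but could supply your target only if another library on the run contained it. Unless your equipment or sequencing run is shared with work on that species, this route is very unlikely.

The more credible route is PCR or sequencing error in an abundant relative. With only 50 bp and so many cycles, a particular single-base variant can exceed ten reads, so your cutoff alone would not remove it. For this to matter, though, the target would have to differ from a local frog by only a base or so, or your assignment rule would have to be loose. Reproducing several specific diagnostic changes together is far less likely. You already know that the marker distinguishes the species, and a quick alignment will show by how much. Your local-frog positives also test this directly, because such errors should arise there too.

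I expect the target's table to show no detections: zero of twelve replicates for each of the 48 samples, and none in the blanks or local-frog positives. The species may simply have no row in the output. Local frogs and some other vertebrates should appear in the wider table, showing that the workflow worked. Report the target as not detected, which would be the correct result here.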